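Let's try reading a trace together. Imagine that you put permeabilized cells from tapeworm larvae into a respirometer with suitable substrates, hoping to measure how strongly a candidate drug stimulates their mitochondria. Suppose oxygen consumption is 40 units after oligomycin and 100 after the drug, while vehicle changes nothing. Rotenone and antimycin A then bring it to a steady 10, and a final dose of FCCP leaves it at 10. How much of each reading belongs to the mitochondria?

Before you subtract anything, ask whether respiration was actually blocked. You may remember that in intact germinal layer cells from one strain of larval tapeworm, rotenone and antimycin A can leave oxygen consumption untouched while the mitochondria carry on working. The evidence is slim and nobody knows the cause. When that happens, taking away the last reading throws out real respiration, and we compare the rise with vehicle instead.

Now look at our trace. Consumption fell from 100 to 10, it stayed there, and an uncoupler could not bring it back. That is the evidence of a block. Permeabilization alone would have guaranteed nothing, but this plateau settles the matter.

So we do the ordinary arithmetic. Before the drug, the mitochondria used 40 minus 10, or 30 units. Afterward they used 100 minus 10, or 90. To call that uncoupling, you would also want to see membrane potential fall at the same dose, using TMRE. For today's question, subtract the 10 and conclude that the drug tripled mitochondrial oxygen consumption.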